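Dear student,

Replica-exchange simulation is meant to find a molecule's preferred shape by letting heated copies escape poor ones. With ring-shaped peptides, escape can require neighbouring bonds to rotate together, which even the hottest copy may not manage. Repeated simulations then endorse the same wrong shape. Any searches with a common handicap can be unanimous and mistaken, which brings me to your project.

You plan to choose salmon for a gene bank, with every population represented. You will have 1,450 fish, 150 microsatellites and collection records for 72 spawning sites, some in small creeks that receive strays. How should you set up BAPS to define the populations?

You too will depend on a search that may never get far from where it begins. Your trapped shape would be a partition merging creek fish with their neighbours, and the bank might then omit them. Maximum K is your counterpart to temperature, although it acts through the start: a low value forces a coarse first division. A better start can therefore help too.

Begin by clustering sites, ten times at K = 30. Their best log marginal likelihood is the score to reach with individuals, keeping data and model identical. Step the individual ceiling through 100, 300, 500 and 800 until you reach or exceed it and gains cease. If your version permits, also launch an individual search from the best site partition. Choose your fish from whichever result scores highest.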